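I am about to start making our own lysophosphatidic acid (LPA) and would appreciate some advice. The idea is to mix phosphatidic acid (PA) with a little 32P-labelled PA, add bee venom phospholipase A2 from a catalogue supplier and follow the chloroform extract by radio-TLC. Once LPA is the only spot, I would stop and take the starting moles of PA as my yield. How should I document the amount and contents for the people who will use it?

Measure the LPA you actually recover, and check for free phosphate and monoglyceride before stating what the tube contains. These enzyme preparations can dephosphorylate part of the LPA they make. That sends the tracer into the water and leaves nonradioactive monoglyceride with your product, so radio-TLC can look perfect despite a reduced yield and an extra lipid.

Begin with a pilot sampled at several times, including a control that receives no enzyme. Add PA labelled in its glycerol or sn-1 chain if you can, since those labels survive phosphate removal.

Count the starting material, the organic layer and the aqueous layer. Some intact LPA can remain in the water, so pull it into butanol or resolve it chromatographically before assigning counts to inorganic phosphate. Subtract the control's phosphate counts from the digest's and divide by the input counts to obtain f. Provided all the PA went through LPA, each mole produces 1 − f moles of LPA, f of monoglyceride and one of fatty acid, ignoring extraction losses.

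Next, examine the neutral lipids, which bunch near the front of a phospholipid plate. Use a separate plate in roughly 60:40:1 hexane/diethyl ether/acetic acid, with monoglyceride, diglyceride and fatty acid markers, and visualise it with primuline. A diglyceride band would point to dephosphorylation of PA as well.

Should monoglyceride accumulate, cut the time or enzyme dose, or buy a purer grade. For users who need a defined composition, purify by preparative TLC and confirm by staining, because their fatty acid controls will not account for monoglyceride.

Finally, assay the recovered LPA for phosphate, or divide its counts by the decay-corrected specific activity of your PA mixture. The side reaction leaves that ratio unchanged.

I cannot give you an expected loss, as the observations are qualitative, come from an ether-linked fluorescent analogue and only imply a phosphatase. Distribute the material as crude LPA with fatty acid and possible monoglyceride, and call it LPA plus fatty acid only once both phosphate release and monoglyceride prove negligible.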